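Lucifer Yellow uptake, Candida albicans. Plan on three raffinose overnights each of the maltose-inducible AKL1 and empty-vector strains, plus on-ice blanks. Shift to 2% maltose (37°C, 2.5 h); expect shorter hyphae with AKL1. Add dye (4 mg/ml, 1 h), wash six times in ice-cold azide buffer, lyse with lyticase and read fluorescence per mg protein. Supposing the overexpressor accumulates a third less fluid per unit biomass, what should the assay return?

Let's start with what we are dividing by what. Lucifer Yellow doesn't cross membranes readily, so it enters with endocytosed fluid and collects in the vacuole. Cold azide washes stop trafficking and remove free dye, and the on-ice blanks estimate what merely sticks or carries over. That leaves internalized dye on top and protein, our stand-in for biomass, underneath.

Now, our two cultures will differ in shape, and longer hyphae might take up more dye. That would distort a per-cell comparison, since a longer hypha is simply more cell, but dividing by protein handles size. Could shape also change uptake per unit biomass? It could, but any such contribution is already inside the one-third reduction we have supposed. It bears on why uptake fell, without changing the number we read. To erase that reduction, the overexpressor would need a third less protein per unit biomass, which is implausible for closely matched strains in the same medium.

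We might also wonder whether lyticase opens the two cultures equally. An unopened cell withholds both its dye and its protein, so modest differences largely cancel in the cleared lysate. The enzyme is itself protein, but an enzyme-only tube lets us subtract that. Neither effect is likely to rival a one-third difference.

So we should get blank-corrected fluorescence per mg protein of about 0.67 times the empty-vector value. If the control reads 100 after subtraction, the overexpressor should read about 67, with the uncorrected ratio somewhat closer to one. The plan will report the reduced fluid accumulation as it stands, though whether Akl1 acts directly on the endocytic machinery is a separate question.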